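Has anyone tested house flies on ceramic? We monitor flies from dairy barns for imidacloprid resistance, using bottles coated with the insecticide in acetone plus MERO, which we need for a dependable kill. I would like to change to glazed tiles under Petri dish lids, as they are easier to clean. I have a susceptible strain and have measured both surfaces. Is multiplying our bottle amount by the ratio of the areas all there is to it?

That calculation could make susceptible flies appear resistant. With mosquitoes it works roughly for insecticides in plain acetone, but those requiring MERO can be about 10 to 200 times less potent on tiles. The evidence is limited and may not carry over exactly to flies or imidacloprid, so check with your susceptible strain in both formats.

Decide on the MERO concentration before the dose, since it can shift potency far more on tiles than in bottles. Try 2000 ppm, confirm that flies survive the diluent alone, and use it throughout.

Work out mg/m² as mg/ml times millilitres applied, divided by square metres coated. Cover 500 to roughly 0.006 mg/m² in fivefold steps, extending the series if necessary. Add points on the rising part of the curve and check for essentially complete mortality on separately coated batches. Twice the LC99.9 gives you a provisional screening dose, which holds only for that adjuvant level, volume and schedule. Include susceptible flies every time, and rely on your established assay when reporting resistance.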